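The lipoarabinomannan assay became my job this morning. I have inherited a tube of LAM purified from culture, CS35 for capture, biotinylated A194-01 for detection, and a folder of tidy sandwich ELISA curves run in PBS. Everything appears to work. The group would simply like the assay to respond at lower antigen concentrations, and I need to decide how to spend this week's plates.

I should deacylate the LAM before adjusting anything else. One aliquot gets an equal volume of 0.5 N NaOH and, as a first guess, two hours at 37 °C, followed by equimolar acid and desalting. Its partner gets the acid and base already mixed, with otherwise identical handling. I will equalize them by recovered carbohydrate so that losses cannot disguise the effect.

My instinct was to preserve the lipid for the sake of multivalent aggregates. However, native LAM also carries succinate within many terminal arabinan epitopes, where it probably keeps these antibodies out. Removing the esters should bring saturation down by nearly an order of magnitude in concentration.

I must resist a quick check by direct coating. Without its fatty acids, LAM probably adsorbs poorly, and I could reject a treatment that helps under antibody capture.

I will therefore titrate both aliquots in the sandwich and report native EC50 over deacylated EC50, estimating detection limits separately. The mechanism is unconfirmed, since aggregate dispersal might contribute, and I cannot promise any benefit in urine or serum.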